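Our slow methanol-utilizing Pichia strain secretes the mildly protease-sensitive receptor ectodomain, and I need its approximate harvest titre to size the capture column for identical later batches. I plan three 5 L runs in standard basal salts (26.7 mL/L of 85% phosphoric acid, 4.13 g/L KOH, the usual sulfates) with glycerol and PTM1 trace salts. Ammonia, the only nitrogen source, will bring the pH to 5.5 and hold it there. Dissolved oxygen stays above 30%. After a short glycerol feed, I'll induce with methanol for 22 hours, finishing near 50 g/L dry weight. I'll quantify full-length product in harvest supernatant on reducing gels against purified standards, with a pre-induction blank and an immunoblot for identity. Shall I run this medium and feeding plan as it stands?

The required number is the titre that this process delivers, so a feature of the plan matters chiefly if it could make the runs fail or misrepresent later batches.

Ammonia serves as both titrant and nitrogen source, which means that the pH setting also determines the nitrogen supply. The phosphoric acid is about 0.39 M, and reaching pH 5.5 takes slightly more than one equivalent of base. KOH supplies about 0.07 M, leaving roughly 0.32 M to come from ammonia, or 4.5 g/L of nitrogen. Biomass at 50 g/L and about 8% nitrogen requires 4 g/L. The initial charge therefore roughly covers growth by itself, and ammonium uptake releases protons that call in more ammonia. Nitrogen starvation, with the proteolysis it can provoke, is not expected.

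The acid also supplies about 12 g/L of phosphorus against a demand near 1 g/L. Some magnesium and calcium phosphate may precipitate at pH 5.5, but those metals are too scarce to remove the surplus, and the same precipitation would occur in later batches.

Glycerol builds biomass but also represses induction, while methanol can accumulate in a strain that consumes it slowly. Together with the short induction, these effects may hold the titre below the strain's maximum. They would act equally in identical later batches, however, so they do not bias the estimate. The oxygen demand from methanol is covered by holding dissolved oxygen above 30%.

Some proteases remain active at pH 5.5, so mild clipping is possible. The assay measures the full-length material remaining at harvest, which already accounts for that loss. Reduction exposes nicked chains held together by disulfides, the immunoblot establishes identity, and the pre-induction blank shows the host bands already present. Medium salts can distort lanes, but this would be visible against the standards and would require only another gel. Densitometry is precise enough for approximate column sizing, and three runs will give a first measure of batch variation.

None of these effects gives a reason to alter the process. Run the three fermentations with the medium and feeding plan as they stand.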